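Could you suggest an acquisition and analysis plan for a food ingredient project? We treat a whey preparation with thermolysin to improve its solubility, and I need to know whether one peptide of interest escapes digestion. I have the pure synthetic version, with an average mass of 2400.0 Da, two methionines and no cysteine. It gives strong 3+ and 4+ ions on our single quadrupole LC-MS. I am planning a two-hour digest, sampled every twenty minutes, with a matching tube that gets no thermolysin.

Most people would monitor m/z 801.0 and 601.0, then correct for any loss in the matching tube. With two methionines, that could make a surviving peptide look digested. Oxidation moves full-length molecules out of those channels, and it can affect nearly half the material in two hours. It may also depend on the enzyme preparation, so your control could miss it. The evidence for that dependence is limited and its cause is unsettled, so measure the oxidized forms in every digest aliquot.

1. Put a stable internal standard, such as N,N-dimethylbenzamide, in the reaction. Withdraw the zero sample before adding thermolysin, and mix each aliquot with an equal volume of 0.5 M EDTA. Digest a known thermolysin substrate alongside.

2. Scan the zero and two-hour samples over m/z 300–1200, looking for fragments and for full-length peptide carrying extra oxygen.

3. Monitor every full-length form you find at m/z = (2400.0 + 15.999n + 1.007z)/z, where n counts added oxygens and z is the charge. For zero, one and two oxygens, the 3+ ions are 801.0, 806.3 and 811.7, and the 4+ ions are 601.0, 605.0 and 609.0. Go higher if the scans warrant it.

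4. Integrate each form where it elutes. Sulfoxides usually come off earlier, so the parent's window may exclude them.

5. Add the unmodified and all oxidized areas across both charges, and divide by the standard's area to obtain R. This addition matters most. Percent uncleaved is 100 × R(t)/R(0).

6. If the sum drifts as oxidation increases, measure relative responses with deliberately oxidized peptide and divide each area by its response.

A steady sum without fragments supports survival, provided the known substrate was digested. A declining sum with accumulating fragments shows cleavage and can be fitted to a decay. If it declines without fragments, examine adsorption or other modifications. List the oxidized percentage separately, since an uncut but oxidized ingredient may be less active.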